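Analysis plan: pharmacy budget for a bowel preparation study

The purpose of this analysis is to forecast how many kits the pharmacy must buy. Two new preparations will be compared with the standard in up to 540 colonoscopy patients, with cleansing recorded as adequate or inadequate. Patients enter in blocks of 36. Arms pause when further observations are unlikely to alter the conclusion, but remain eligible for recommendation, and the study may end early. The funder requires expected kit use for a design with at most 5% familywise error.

Kit forecasts will follow error calibration, since costing an immediate first review could mean budgeting for an unacceptable design. Pausing arms by expected loss can inflate false positives even with the total and final rule fixed, probably by preserving misleading early estimates. We will therefore simulate identical preparations in 540 patients, with pausing active, and extend the opening stage in blocks of 36 until familywise error is at most 5%. Only afterwards will we check power and tune the stopping threshold. Fresh simulations of that design will confirm its error and supply the kit counts.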